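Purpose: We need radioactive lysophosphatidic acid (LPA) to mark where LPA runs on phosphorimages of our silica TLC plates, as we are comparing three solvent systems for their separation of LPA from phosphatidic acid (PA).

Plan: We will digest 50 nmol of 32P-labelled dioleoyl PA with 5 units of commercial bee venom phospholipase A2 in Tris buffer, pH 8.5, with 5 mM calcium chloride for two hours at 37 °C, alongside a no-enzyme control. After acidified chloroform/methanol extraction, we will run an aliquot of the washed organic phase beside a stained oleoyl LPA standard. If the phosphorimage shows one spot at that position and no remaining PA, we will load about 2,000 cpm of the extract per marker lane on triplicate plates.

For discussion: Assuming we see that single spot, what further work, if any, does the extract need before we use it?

The label is on the phosphate, which settles most of this. Phospholipase A2 removes the sn-2 chain from our PA, giving radioactive oleoyl LPA and unlabelled oleic acid. The fatty acid will follow the LPA into the organic phase, but it cannot appear on a phosphorimage. The whole digest can produce only 50 nmol of it, so the share in a marker lane is unlikely to disturb migration.

Leftover PA would matter, because it would put a second spot in the marker lane. However, the no-enzyme control shows us where PA runs, and we are assuming that this spot has disappeared from the digest. Another labelled product could in principle hide under the LPA and separate in a different solvent, but there is no plausible source for much of one. The enzyme leaves the head group alone, and any free phosphate or glycerophosphate would go mainly into the aqueous phase and wash. Agreement with the stained standard supports the identity we already expect from the reaction.

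Some acyl migration is possible at pH 8.5 or during acid extraction. Our product is the 1-acyl isomer, though, which is already the favored form, and ordinary oleoyl LPA undergoes the same exchange. A little of the 2-acyl form would not mislead us about separation from PA. Since both starting chains are oleoyl, we also have no mismatch in chain composition with the standard.

Carried-over enzyme has no PA left to digest in the extract, and the marker has its own lane. Washing removes most of the Tris and calcium, while the acid breaks up the calcium salts that might streak. Incomplete recovery of LPA would cost us only yield, because we load by measured counts, and 2,000 cpm of phosphorus-32 in one spot is easy to image.

We can be quite confident that an extract giving that single spot needs no further work. We should load it as planned and run the three solvent systems.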